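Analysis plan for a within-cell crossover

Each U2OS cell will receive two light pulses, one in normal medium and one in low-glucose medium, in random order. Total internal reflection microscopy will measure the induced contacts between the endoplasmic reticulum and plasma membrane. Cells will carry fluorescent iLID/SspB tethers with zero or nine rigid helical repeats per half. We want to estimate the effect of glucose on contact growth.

The gap between periods will be set first. Longer rigid spacers slow contact disassembly and leave more residual area in U2OS cells, so a common gap risks unequal carryover.

After an identical pilot pulse, we will follow both constructs for at least five of the slower half-times and fit exponential decays with free plateaus. Half-times and the proportion of induced area remaining will be compared at similar prestimulation membrane fluorescence. If they differ, each construct will get its own gap. Period two will begin only after return to baseline.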